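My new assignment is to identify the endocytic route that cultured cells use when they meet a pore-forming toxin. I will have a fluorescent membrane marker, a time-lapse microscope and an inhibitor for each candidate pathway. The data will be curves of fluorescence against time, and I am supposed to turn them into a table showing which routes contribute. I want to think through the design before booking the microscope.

Most people would pick one sublytic toxin dose, show that each inhibitor is tolerated by itself, and cross off any route whose inhibitor does nothing. But an inhibitor can change how badly the toxin hurts the cells. In glia, chlorpromazine suppresses the endocytosis caused by a little pneumolysin, yet with more toxin it raises cytotoxicity and the suppression is lost. Separate checks would miss that injury, and I could cross off a real pathway.

If I am given that very pairing in glia, I'll go straight to about 1 hemolytic unit per ml. For any pairing whose behavior is unknown, these are my steps.

First, I'll set up four groups at the working dose: vehicle, inhibitor, toxin, and inhibitor with toxin.

Second, and most important, I'll measure permeabilization in all four over the period in which I measure uptake. The figure I need is propidium iodide-positive cells divided by all cells, and I'll compare the combined treatment against each agent alone.

Third, I'll make sure each inhibitor stops a known cargo, such as transferrin for the clathrin route.

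Fourth, I'll divide every curve by its first value and then by its toxin-free partner, scaled the same way. Vehicle is the partner for toxin, and inhibitor alone is the partner for the combination. This handles drug effects on resting uptake, although it does nothing about injury peculiar to the mixture.

Then I can fill in the table. Where a validated inhibitor lowers uptake and leaves damage unchanged, one sublytic dose is enough, and I'll enter the route with that dose beside it. Where neither uptake nor damage changes, I'll keep the route open and try less toxin or an unrelated inhibitor. Where the mixture adds damage, I'll enter "inconclusive" and measure uptake and permeabilization again at lower toxin doses.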